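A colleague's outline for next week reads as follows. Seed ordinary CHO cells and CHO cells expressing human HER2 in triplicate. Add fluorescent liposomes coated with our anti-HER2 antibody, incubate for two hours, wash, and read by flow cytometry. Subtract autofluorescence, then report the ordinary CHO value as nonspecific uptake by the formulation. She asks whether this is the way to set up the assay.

The plan measures what adding human HER2 contributes, but it cannot show that the remainder is nonspecific. Your antibody might recognize a hamster protein. An EGFR-targeted herpes simplex virus gives a low, cetuximab-blockable yield in hamster J cells without human EGFR, probably by using hamster EGFR. For liposomes on CHO cells, that is a risk to check.

Give each line three treatments: no antibody, your targeting antibody in free form, and an equal amount of isotype control. A different anti-HER2 clone could miss the hamster receptor. Stain the ordinary CHO cells for HER2 too.

If only the free targeting antibody lowers their signal, that portion has a specific endogenous target, probably hamster HER2. If both antibodies lower it, suspect a nonspecific antibody effect. Before subtracting any blocked value, confirm that inhibition plateaus with dose and leaves about the signal of liposomes bearing an irrelevant antibody.

Add these wells, and keep your proposed label if the free antibody blocks the engineered line while leaving ordinary CHO unchanged.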